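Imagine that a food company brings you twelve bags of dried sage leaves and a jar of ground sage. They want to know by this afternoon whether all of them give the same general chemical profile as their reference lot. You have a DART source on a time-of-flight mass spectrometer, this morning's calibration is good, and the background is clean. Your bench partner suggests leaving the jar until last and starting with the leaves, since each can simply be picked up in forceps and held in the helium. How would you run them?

Most of you would hesitate over the jar, because you can picture powder flying into the inlet. I want you to hesitate over the leaves as well. A dry leaf in hot, moving gas can char and crumble, and its fragments go exactly where powder would go. There they keep giving off compounds. Your twelve bags may then look alike partly because you are still measuring the first one.

So we put a porous wall around the sample. Put on gloves, take a 7 cm circle of qualitative cellulose filter paper, the 80 g/m² kind, and fold it in half twice. Open a pocket and drop 10 mg of sage, leaf or ground, into the point. Clamp that cone closed, using no staples or glue. Vapour can now leave, but the solids stay behind.

Next comes position. Leave 3 cm between source and inlet, and put the filled point right on the centre line of the gas. The holder stays clear of the flow. A plastic frame with an open window does this well, and a height stop makes it repeatable.

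Begin with positive ions, helium at 3 L/min, 350 °C, 50 V on the grid and 30 seconds. Those are only starting values. Run the reference three times, and tune height and temperature until the faintest ion you need reliably clears a signal-to-noise ratio of 3. Beyond 400 °C or a minute, you risk damaging both paper and sage.

Measure an empty cone at every setting, so that you don't mistake an ambient peak such as m/z 149.023 for the herb. After an intense sample, measure another, and look for browning and for debris on the interface. Do take that seriously, since the evidence for cleanliness is mostly visual.

What does it cost? Weak peaks may stand only a third as far above the noise. That is usually acceptable for comparing profiles, but trace or quantitative questions still need extraction and LC-MS/MS.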